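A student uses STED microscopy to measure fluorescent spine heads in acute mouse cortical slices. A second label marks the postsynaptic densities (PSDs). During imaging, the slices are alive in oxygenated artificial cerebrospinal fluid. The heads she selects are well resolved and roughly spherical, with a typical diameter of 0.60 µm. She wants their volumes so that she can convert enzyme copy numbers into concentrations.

**1. How do these measurements arise?**

Fluorescence outlines hydrated heads in living tissue.

**2. When would heads need scaling up?**

Aldehyde immersion with conventional dehydration can shrink heads but spare PSDs. Separate calibrations then start at ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Evidence is mixed, so check those values against high-pressure-frozen tissue.

**3. What volume should she use?**

Her slices are alive, so no processing shrinkage has occurred. The ordinary formula, V = πd³/6, gives about 0.11 µm³. Enlarging that would underestimate concentrations.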